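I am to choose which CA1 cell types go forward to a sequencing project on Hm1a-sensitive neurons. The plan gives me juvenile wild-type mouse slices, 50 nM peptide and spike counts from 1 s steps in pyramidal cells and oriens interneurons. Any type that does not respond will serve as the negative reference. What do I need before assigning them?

Sorting by step counts is customary, but it could put responsive cells in my negative reference. Hm1a barely shifts those counts while raising synaptic spike probability in both types, likely through its lowering of threshold.

I will tune Schaffer collateral shocks to fire each cell about five times in ten, then add peptide with the intensity locked. I will also measure threshold with 10 ms rheobase pulses before and afterward. Neither type gets labeled negative unless both measures, across the group, behave as they do in time-matched vehicle.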